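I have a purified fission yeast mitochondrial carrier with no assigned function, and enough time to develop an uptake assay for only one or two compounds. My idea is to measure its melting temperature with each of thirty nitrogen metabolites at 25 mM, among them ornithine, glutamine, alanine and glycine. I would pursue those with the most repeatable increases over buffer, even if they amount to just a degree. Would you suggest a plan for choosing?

Choose by how selectively a compound stabilizes your carrier. Glycine and alanine, at the concentration you propose, also stabilize family members with unrelated substrates, so repeatability alone could send you after the wrong molecule. They may alter the protein's hydration, or they may act on the detergent and lipid around it.

After the screen, gather several carriers with known substrates unrelated to your hits, for example those for phosphate, dicarboxylates and ADP/ATP. Keep buffer, detergent and lipid identical throughout. Melt each one, and your own protein, with the hits and glycine at 10 and 50 mM, using three replicates. Take each protein's melting temperature with compound minus its own value without, and compare those differences at matching concentrations.

A rise of similar size across the set does not count towards a substrate assignment. Don't filter by size alone, though, as real substrates can fall below two degrees.

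Spend your assay time on whatever shifts your carrier uniquely or clearly further, even if it is alanine. If nothing does, report no convincing candidate and try a wider collection.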